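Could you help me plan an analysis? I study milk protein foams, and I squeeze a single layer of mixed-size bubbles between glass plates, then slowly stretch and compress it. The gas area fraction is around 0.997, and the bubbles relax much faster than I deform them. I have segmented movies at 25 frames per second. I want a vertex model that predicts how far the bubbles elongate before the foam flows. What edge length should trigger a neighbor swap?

Measure that length in your own foam. The usual rule swaps neighbors when the liquid junctions at the ends of a contact touch. Their centers are then ℓ = α√((1−φ)/ρ) apart, where φ is gas fraction, ρ is bubbles per area and α ≈ 2.0.

In dense, confined emulsions, however, contacts can collapse while their flat part is still about one junction width long, even without adhesion. A model that waits for touching then yields too late. The emulsion estimate, α ≈ 4.4, rests on one system and depends on the model, so it is only a trial value for foam.

1. Follow many swaps, recording flat length, junction width and junction center separation. Look first near a flat length of one junction width, and take the separation where rapid collapse begins as ℓ. Repeat at other frame rates and shear rates. This step matters most.
2. Measure φ at the bubbles' midplane in every movie, since small packing changes shift the threshold.
3. Triangulate the bubble centers. Assign each triangle an elongation tensor Q along its long axis, with magnitude ln(aspect ratio)/2, and average by area.
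4. Calculate the reversible fraction f = (dQxx/dt)/Vxx, where Vxx is the pure shear rate and the derivative follows the flow. Average numerator and denominator over time before dividing.
5. Set q = sign(Vxx)Qxx and fit f = 1 − 0.5 exp[(q−Q*)/λ]. Here Q* is the yield elongation you want and λ is the transition width. Confirm that integrating dQxx/dt = fVxx recovers the observed shapes.
6. Run quasistatic simulations at several cutoffs with your size distribution and strain amplitude. Choose the α that reproduces Q*(φ), and compare it with step 1.

Keep ℓ√ρ below about 0.3, beyond which polydisperse vertex models become unreliable. Your trial value gives 0.24, but batches wetter than about φ = 0.995 would need to rely on imaging.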